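How do you know that a negative control is negative?

Pichia yeast strongly secreting a protein from a methanol-induced promoter can stain fully on a blot without methanol. Probably a trickle of expression collects on the membrane for hours and saturates the stain.

Likewise, mouse kidney extracts keep native phosphatase activity after heat and an inhibitor have supposedly silenced it. The enzyme is unknown, but its signal passes for that of an introduced reporter. In both cases, something suppressed is mistaken for something absent.

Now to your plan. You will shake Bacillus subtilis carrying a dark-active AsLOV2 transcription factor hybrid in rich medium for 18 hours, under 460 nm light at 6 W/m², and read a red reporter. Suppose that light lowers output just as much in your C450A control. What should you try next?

Your control also relies on suppression, and hours of stimulus could magnify whatever survives, as hours of collection probably do on the blot. The mutant still holds its light-absorbing flavin, so by blaming general light damage you could discard a working switch.

In E. coli, C450A protects against brief handling light, yet 16 hours at your intensity turns hybrids off. In Bacillus this is only a suspicion. Repeat the full exposure with the insert-free factor and a factor-free background strain, alongside dark cultures at the same measured temperature. If fluorescence per unit density stays high without the insert while C450A falls, your mutant is still switching, and the insert-free factor should replace it as your control.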